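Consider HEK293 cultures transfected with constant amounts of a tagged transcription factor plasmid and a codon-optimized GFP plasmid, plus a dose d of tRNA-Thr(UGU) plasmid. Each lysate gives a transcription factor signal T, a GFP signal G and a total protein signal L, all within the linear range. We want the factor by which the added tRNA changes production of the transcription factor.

Let u(d) represent plasmid delivery, and let f(d) and h(d) be the true fold changes of target and GFP, both equal to one at zero dose. With constants a and b, the signals are T = a × L × u × f and G = b × L × u × h.

Taking T/G relative to zero dose removes loading and delivery, but leaves f/h. This equals f only when h = 1.

Decoding rules appear to guarantee that condition, since optimized GFP has hardly any ACA codons. Nevertheless, supplying this scarce tRNA raises GFP in HEK293 cells. If h were 1.5, the estimate would fall short by a third.

Dividing by L instead gives [T(d)/L(d)] / [T(0)/L(0)] = f(d) × u(d)/u(0).

Averaging independent transfections reduces random variation in the delivery term, and measuring plasmid uptake addresses suspected bias. Substituting G for T estimates h, which should be reported as an outcome too.

This behavior is not established for other tRNAs or cell lines, so measure h for each combination and use T/G only where it remains at one.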